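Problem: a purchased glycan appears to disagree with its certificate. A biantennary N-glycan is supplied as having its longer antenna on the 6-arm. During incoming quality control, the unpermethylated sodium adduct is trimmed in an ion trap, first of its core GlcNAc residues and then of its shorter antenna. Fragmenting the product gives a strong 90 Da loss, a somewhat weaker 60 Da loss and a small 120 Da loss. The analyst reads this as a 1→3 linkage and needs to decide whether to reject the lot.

Repeat the measurement with the core removed last before rejecting anything. Taking the 3-arm off last roughly doubles the 90-to-60 ratio of a 1→6-linked ion, so the tallest peak points to the wrong arm even in pure material.

1. Confirm that the precursor is sodiated and unpermethylated. Do not assume the values below apply to protonated, negative or permethylated ions.

2. Note which cleavage came last in the existing run, and measure the losses of 60, 90 and 120 Da.

3. Select the intact glycan again. Remove the shorter antenna, then the core, and isolate the C ion in which the branching mannose carries only the longer antenna. Fragment it in helium at 30–40% normalized collision energy.

4. Judge each spectrum against its own route. For 1→6, expect 4 : 6±1 : 1±0.5 with the 3-arm removed last and 5 : 3.5±1 : 1±0.5 with the core removed last. A shift from the former to the latter supports the certificate.

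5. Assign 1→3 only when the 90 Da loss exceeds both others at least fivefold. Suspect a mixture when it lies above the range for the route but below that threshold. Never subtract the core-last pattern from an arm-last spectrum, as this creates an apparent impurity of about 30% of the cross-ring signal.

6. If all three losses are faint, check whether the selected residue is still branched. If an isobaric fragment with another linkage was isolated too, disregard the loss it contributes.

7. If the unreduced glycan gives two peaks on porous graphitic carbon, collect each, hold them for six hours at room temperature and reinject. Anomers will each regenerate the same pair.

These ratios come from one instrument, and evidence for the route effect is limited, so verify them locally with an independently characterized glycan. A passing result does not rule out a minor isomer.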